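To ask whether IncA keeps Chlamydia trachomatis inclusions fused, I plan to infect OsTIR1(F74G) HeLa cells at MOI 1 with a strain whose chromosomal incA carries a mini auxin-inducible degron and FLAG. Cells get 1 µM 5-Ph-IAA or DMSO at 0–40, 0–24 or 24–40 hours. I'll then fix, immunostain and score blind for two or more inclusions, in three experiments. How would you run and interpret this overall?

Let's start with what we count: separate compartments in one cell. These can arise because inclusions never fused or because a fused inclusion divided. At MOI 1, Poisson statistics give roughly 40% of infected cells more than one founder, so failed fusion has room to show. If IncA only initiates fusion, removing it afterwards should leave the count unchanged.

Could degradation itself split inclusions? It would have to cause membrane scission or block fusion in a sizeable share of cells. Extracting one membrane protein is unlikely to do either, 1 µM 5-Ph-IAA is generally well tolerated, and loss of IncA already produces multiple inclusions without any degron. We can treat this as a minor concern.

Could late depletion merely preserve inclusions that had yet to fuse? Fusion is largely complete by 24 hours, so that contribution should be small, and fixing a parallel set then measures it directly. A 40-hour endpoint also leaves little time for reinfection to produce substantial new inclusions.

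So we can run the plan with that 24-hour baseline, washing drug and DMSO wells alike. We confirm depletion and recovery with FLAG, but outline inclusions with an independent membrane marker such as CT813, plus a cell boundary stain, using z-stacks to distinguish lobes from separate compartments. We score the percentage of infected cells with two or more inclusions.

We expect DMSO to give mostly single inclusions and continuous depletion to give clearly more multiples. The 0–24 hour arm should move back towards control as IncA returns and fusion resumes. The 24–40 hour arm answers our question: a rise above both the 24-hour baseline and matched DMSO supports a continuing need for IncA, with live imaging able to confirm splitting. No rise despite good depletion means IncA establishes fusion but is dispensable for maintaining it over that window.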